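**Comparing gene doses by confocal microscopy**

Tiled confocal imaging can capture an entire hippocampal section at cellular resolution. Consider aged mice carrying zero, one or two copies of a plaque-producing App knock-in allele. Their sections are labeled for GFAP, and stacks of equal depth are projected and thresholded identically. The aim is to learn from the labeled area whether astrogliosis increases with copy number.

Ranking these genotypes requires two measurements per subregion. Total coverage is 100 × positive area / region area. Clustered coverage uses the same mask and formula but counts only connected objects above a fixed size, initially 1400 µm² and validated on pilot projections.

Both are reported because GFAP can accumulate at plaques while declining in the intervening tissue. A whole-hippocampus total may consequently rank a gliotic genotype beneath wildtype. This has been seen only in some laboratories, so the analyst should review mask overlays and confirm that the ranking survives nearby settings.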